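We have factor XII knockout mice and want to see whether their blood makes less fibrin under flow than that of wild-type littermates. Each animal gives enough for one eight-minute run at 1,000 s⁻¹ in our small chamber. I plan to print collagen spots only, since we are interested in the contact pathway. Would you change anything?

In brief arterial perfusions of human blood, fibrin on immobilised tissue factor (TF) can remain partly factor XII-dependent, whereas bare collagen yields little to lose. Your layout could therefore hide the phenotype.

Add a downstream collagen spot overlaid with about 500 pM TF as your main endpoint. Tune TF so wild-type fibrin develops mostly during minutes four to eight, then compare wild-type minus knockout coverage across both coatings, showing baselines.

Reports conflict and mice may differ, so first establish that corn trypsin inhibitor reduces wild-type fibrin on that spot.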